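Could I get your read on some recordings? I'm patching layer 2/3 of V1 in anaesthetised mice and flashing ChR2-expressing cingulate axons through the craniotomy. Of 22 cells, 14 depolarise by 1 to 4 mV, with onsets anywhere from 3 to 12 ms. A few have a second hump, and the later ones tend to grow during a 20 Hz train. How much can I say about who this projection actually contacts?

You can say that stimulating cingulate axons depolarised 14 of 22 cells, but not yet that those cells are directly contacted. My bet is a mixture. Consistent onsets around 3 to 5 ms are plausibly monosynaptic, while late onsets, second humps and growth at 20 Hz suggest recruited local neurons. Latency alone won't settle it until calibrated, because weakly expressing axons fire late and direct synapses can facilitate.

1. In your existing data, measure latency, jitter and failures for each pulse. Submillisecond jitter and reliable following favour direct input.
2. Next time, vary light power. Indirect components often drop out abruptly as it falls.
3. For the real test, compare responses to strong light (about 20 mW) before and after 1 mM surface TTX, confirming that current steps no longer evoke spikes. Responses that persist are strong evidence of direct contact. Strongly lit terminals can release without spikes in vivo, so you shouldn't need the 4-AP used in slices. Your pathway may differ, so if nothing survives, check light and expression, then consider 4-AP. Use each animal's last cell, and remember that a lost response doesn't exclude a connection. If pre-drug latencies separate the groups across roughly 15 cells, classify further cells by latency at that power.
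4. Include about 0.3% biocytin and record firing patterns to identify the targets. Blind patching mostly samples pyramidal cells, so interneurons need targeted recordings.

Compare responses during down states, since up states can hide inputs this small. For now, call the early, reliable group "putatively monosynaptic" and report the eight others as having no detectable response.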